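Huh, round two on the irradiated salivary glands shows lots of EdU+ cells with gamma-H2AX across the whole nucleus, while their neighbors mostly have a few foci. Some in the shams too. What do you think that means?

If gamma-H2AX reused round one's EdU channel, it's most likely leftover EdU, which would explain the shams too. Clicked AZDye 488 can survive repeated borohydride bleaching that clears antibody dyes. Other azides and bleaches may differ. With separate channels, S phase is likelier, since replication can produce widespread gamma-H2AX. The neighbors' discrete foci are more typical of double-strand breaks. I'd check in this order:

1. Look for carryover or bleed-through on a clicked, bleached section lacking the gamma-H2AX primary, at round two's settings. If signal persists, your double positives are uninterpretable. On an adjacent section, change channels or image and bleach gamma-H2AX before clicking.
2. Lower the exposure, since saturation can merge fine replication speckles into a solid nucleus.
3. If intensely stained nuclei look shrunken or fragmented, stain for cleaved caspase-3 to check for apoptosis.

If those are clean, count radiation foci in EdU-negative cells and score pan-nuclear cells separately. A higher pan-nuclear fraction among EdU-positive cells after irradiation would then suggest added replication stress.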